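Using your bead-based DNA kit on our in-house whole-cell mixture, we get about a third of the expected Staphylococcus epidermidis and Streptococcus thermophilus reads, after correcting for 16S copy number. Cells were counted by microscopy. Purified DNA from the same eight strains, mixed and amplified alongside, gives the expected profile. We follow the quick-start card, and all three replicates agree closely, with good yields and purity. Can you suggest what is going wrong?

The likeliest cause is incomplete lysis. Both organisms are tough Gram-positive cocci, and your purified DNA control largely clears PCR and analysis. Yield, purity and replicate agreement can all look good when the same easy cells break every time.

I would try these in order:

- Weaken the walls before beating, since even hard beating can under-recover both genera. Pretreat for 30 minutes at 37 °C with lysozyme (20 mg/mL), mutanolysin (100 U) and lysostaphin, before adding lysis buffer. Lysozyme alone works poorly on staphylococci. Follow with 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C. The benefit is less certain outside raw milk and varies between labs, so check it on your mixture.
- Test harder beating, though it is not always more accurate. Try three 60-second bursts at 6 m/s, cooling on ice between them, or 10 minutes at 25 to 30 Hz in a mixer mill. Use tubes containing 0.1 mm beads. If your kit's beads are only magnetic binding beads, add this step beforehand.
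- Recheck the input. Clusters and chains are difficult to count and pipette evenly, and fast-growing cells of the other strains can carry extra genome copies.

The quickest test is to beat identical aliquots at your current setting and the harder one, each with and without enzymes. Compare them by sequencing or species-specific qPCR. Adopt the treatment closest to the known composition across all eight strains, as excess beating shears DNA and can cost you Gram-negatives, while gentle beating can miss tough cells such as Corynebacterium. If nothing shifts, run a commercial whole-cell standard; a correct profile there points to your mixture.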